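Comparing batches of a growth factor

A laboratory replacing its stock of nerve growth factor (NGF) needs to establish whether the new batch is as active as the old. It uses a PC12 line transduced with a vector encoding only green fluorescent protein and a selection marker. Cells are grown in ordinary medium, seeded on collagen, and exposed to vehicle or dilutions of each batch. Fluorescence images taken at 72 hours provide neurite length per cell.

Engineered PC12 cells need special handling when the added gene lets them respond to something they secrete. Lines carrying the D1 receptor, for example, sprout in apparent response to their own dopamine, and are therefore grown with an antagonist, washed, and assayed under reserpine. A fluorescent protein creates no such loop, so ordinary culture is appropriate here. Subtract the vehicle mean from each treated value, fit a concentration-response curve for each NGF batch, and compare their midpoints and maxima.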